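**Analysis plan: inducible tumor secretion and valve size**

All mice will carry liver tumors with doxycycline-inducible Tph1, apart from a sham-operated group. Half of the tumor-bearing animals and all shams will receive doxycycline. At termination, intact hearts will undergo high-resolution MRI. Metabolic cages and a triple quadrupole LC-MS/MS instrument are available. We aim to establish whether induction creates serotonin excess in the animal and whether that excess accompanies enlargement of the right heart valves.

The primary endpoint will be urinary ln[serotonin (nmol/L) ÷ creatinine (mmol/L)]. The clinical marker, 5-HIAA, will be secondary because it can look almost normal in mice with remodeling valves, making successful induction appear to have failed. We will avoid right ventricular puncture to protect the anatomy.

Each mouse will be housed individually for urine collection over its last 24 hours. Samples will be frozen promptly, then thawed, spun at 2,000 × g for ten minutes at 4°C and adjusted to pH 2–3. We will quantify unconjugated serotonin by LC-MS/MS against a deuterated serotonin internal standard, having set dilution and the quantification limit with pilot sham urine. Creatinine will come from the same specimen.

We will estimate the difference between induced mice and each control group, with confidence intervals, and plot individual values against tricuspid and pulmonary volumes. Unchanged 5-HIAA will not count as failed induction.

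Because findings elsewhere are inconsistent and may not transfer to an inducible line, we will pilot both analytes before locking this plan.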